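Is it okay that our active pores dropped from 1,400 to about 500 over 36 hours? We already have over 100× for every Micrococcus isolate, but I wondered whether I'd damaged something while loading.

Yes, that's normal. Pores gradually block or wear out, and 500 still active after 36 hours is healthy. Loading damage, such as an air bubble, usually shows as an immediate loss or a dead patch on the channel map.

With over 100× per isolate, you can stop the run and assemble. If you'd like to reuse the flow cell:

- Wash it with the Flow Cell Wash Kit, whose nuclease often recovers blocked pores.
- Add storage buffer and keep it at 2 to 8 °C.
- Run a flow cell check before reloading, and use different barcodes so that any carryover is easy to exclude.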